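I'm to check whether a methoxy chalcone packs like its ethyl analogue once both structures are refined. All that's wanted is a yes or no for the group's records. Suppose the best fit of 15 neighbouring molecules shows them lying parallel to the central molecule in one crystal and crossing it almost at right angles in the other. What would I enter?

I'd need more work before trusting an apparent match, since Mercury's 15 molecules can agree within one double layer of a chalcone crystal, and XPac can reach 3-D similarity on alternate molecules. Both make different packings look alike.

Here, though, the best overlay would already show plainly different neighbours. A low count by itself might reflect the tolerances, but parallel versus crossed molecules is a real packing difference, and extending the cluster to 20 or 30 cannot remove it. I'd save the picture from the ordinary comparison and enter "not isostructural".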